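# Suppressing the microsecond rise in tryptophan fluorescence in acid

When you measure tryptophan's dark states by varying excitation pulse width, you might set pH 2 with HCl alone and expect fluorescence only to fall as those states fill. Instead, at pH 1.9 with no or sub-millimolar buffer, pulse-averaged fluorescence falls within 200–300 ns and then rises over pulse widths of 0.5–10 µs. The rise overlaps triplet relaxation in time and so could mask it.

HEPES suppresses the rise, even this far outside its usual buffering range. The rise shrinks as HEPES concentration increases and is negligible at 40 mM.

The likely reason is that excitation lowers tryptophan's pKa, converting the dim cation into the brighter zwitterion, and that buffer removes the rise by speeding proton exchange. A shift toward brighter rotamers could also contribute, but HEPES works either way.

## Where it applies

The rise occurs in free aqueous tryptophan at micromolar concentrations, excited at 290 nm and roughly 40–90 kW/cm². Without buffer, it fades as pH increases but persists at intermediate pH. Above pH 9.4, a small microsecond decay replaces it, so the usual expectation of falling fluorescence holds. That decay may reflect proton exchange rather than triplet buildup. Whether the rise occurs at low irradiance, or in unbuffered peptides, proteins or other fluorophores, isn't established, so check those cases too.

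## What to do

1. Add 40 mM HEPES when working near pH 2. This also shrinks the initial fast decay.

2. If your protocol calls for Tris, start at 40 mM and let the fitted fluorescence lifetime vary with pH. This gives usable curves from about pH 2 to 12 at around 14 kW/cm², though whether Tris itself suppresses the rise isn't established. It is adequate if your curves show no rise and fit without a proton-exchange term at your highest irradiance.

3. If buffer must stay low near pH 2, start by modeling both protonation forms in the ground and excited states. Fix cation and zwitterion lifetimes at 1 and 3 ns, and triplet rates at independently measured values. Exclude the initial fast decay. The fit is working if it follows the rise without systematic residuals. This model does not describe unbuffered solutions across the full pH range.

4. For your own sample, compare no buffer, 40 mM buffer and NaCl of matched ionic strength, all at your working pH and highest irradiance.

If only buffer removes the rise, keep it. If salt removes it too, doubt the proton-exchange explanation and use whichever additive suits your sample. If all three curves match and show no rise, leave the buffer out unless you need it to hold pH.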